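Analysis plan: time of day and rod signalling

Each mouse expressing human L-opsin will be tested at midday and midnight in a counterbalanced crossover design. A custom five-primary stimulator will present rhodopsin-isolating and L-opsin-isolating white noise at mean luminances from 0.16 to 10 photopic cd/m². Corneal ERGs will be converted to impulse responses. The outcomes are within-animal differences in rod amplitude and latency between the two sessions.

Polarity classification will precede peak measurement. Around 2.5 to 10 cd/m², rhodopsin responses can resemble nearly full-sized, inverted cone responses, whose troughs automatic scoring would misread as rod N1. Each trace exceeding noise will be compared, by signed correlation, with that session's dimmest rod response and negated, luminance-matched L-opsin response. Only levels that are rod-shaped in both sessions will enter the paired curves. Inverted levels will be reported separately, never flipped or zeroed. Because evidence across laboratories is inconsistent, the analyst will verify whether and where reversal occurs on this instrument.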